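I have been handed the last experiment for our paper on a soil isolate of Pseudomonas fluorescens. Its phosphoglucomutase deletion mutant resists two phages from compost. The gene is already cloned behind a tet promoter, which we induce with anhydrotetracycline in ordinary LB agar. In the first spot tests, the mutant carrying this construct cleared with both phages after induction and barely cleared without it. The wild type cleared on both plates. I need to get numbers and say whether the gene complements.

A phosphoglucomutase mutant on an inducible plasmid makes me pause, so I should recall when this design misleads. It happens when the inducer is a sugar. Induction then changes the cell's sugar supply along with expression, and the sugar may restore phage infection without the gene. That can happen with no bypass on the pathway map and no recovery in a bulk polysaccharide assay. In that situation I could not credit the gene before seeing the empty-vector mutant on the same sugar.

Our inducer, though, is anhydrotetracycline. It is a tetracycline derivative used in trace amounts to release a repressor, and it supplies no sugar. Both sets of plates are the same LB. The cause of that false rescue is absent, so I can read induction in the usual way. I have no reason to reclone the gene or screen a panel of sugars.

My plan is the ordinary one.

1. I will grow the wild type, the mutant with its routine empty vector and the complemented mutant to similar density.
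2. I will pour lawns with and without anhydrotetracycline at our normal working concentration.
3. I will spot tenfold dilutions of each phage and count plaques, since clearing at high concentration does not by itself give me a titer.
4. I will divide each titer by the wild-type titer on the same medium to get efficiency of plating, keeping the two phages separate.
5. I will repeat this with independent cultures.

The faint clearing without induction could be promoter leakage. If it resolves into plaques that the vector strain lacks, it adds support for the gene.

If induction brings plating close to the wild-type level, I will write that expressing the gene restores susceptibility. If recovery is incomplete, I will give the value and call it partial complementation.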